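A microbiologist would ordinarily take a well-rinsed root to be the fairest measure of bacterial colonisation. However, clumping Bacillus strains build thick films that shear off in the rinse, so colony counts underrate them against strains that grow dispersed.

Genome software can be equally selective. In separating parental chromosome copies, FALCON-Phase discards sequence ends that fail to align, and genes there appear absent. In each case, what is retained depends on a property that differs among the things compared.

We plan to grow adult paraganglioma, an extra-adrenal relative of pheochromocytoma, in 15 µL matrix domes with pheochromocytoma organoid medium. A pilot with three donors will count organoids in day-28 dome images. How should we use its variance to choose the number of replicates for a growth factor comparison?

Here the dome is the washed root or aligned sequence, and position decides what is retained. Organoids beyond it would lower the counts, and differences in migration could masquerade as differences in growth. More replicates would not remove that bias.

Adult pheochromocytoma organoids can emerge outside the dome from about day 14, while cells inside contract into a separate dense cluster. For paraganglioma this is only a suspicion, which the pilot should settle:

1. Scan whole wells at plating and weekly, marking the original dome outline.
2. Feed by hand and inspect the spent medium.
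3. Tally outside organoids, inside organoids and dense clusters separately.
4. Calculate variance from whole-well yields without clusters.
5. Collect medium and floor rinses before dissolving domes.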